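This method is for growing overnight Haemophilus influenzae cultures when the number of live cells at harvest matters. Leaving the broth near neutral pH can cost about three quarters of the attainable yield. For the laboratory strain Rd KW20 in shaken supplemented brain-heart infusion, a start at pH 9.0 gives about four times the viable count at 18 hours as a start at pH 7.5. An acidic start lowers the count further.

This strain grows from a start as alkaline as pH 9.0 and acidifies the broth overnight. The extra base probably neutralizes acidic waste, so that fewer cells die before harvest, although later or longer growth could also account for the higher count.

Adjust brain-heart infusion to pH 9.0 with NaOH, and supplement it with 10 µg/ml hemin and 2 µg/ml NAD. One way to prepare it is to titrate autoclaved, cooled broth with 1 M NaOH, filter-sterilize it, and add the supplements just before use, since NAD degrades in alkali. A workable culture setup is a 1:25 dilution of log-phase stock into 5 ml, shaken at 250 rpm and 37 °C for 18 hours. Judge the yield by plate counts, because optical density includes dead cells.

Leave out supplemental ornithine if the strain carries potE-speF, the operon whose products convert ornithine to putrescine and raise the broth's pH. With 50 mM ornithine, wild-type Rd KW20 falls to undetectable viable counts overnight, and this loss depends on the operon. It happens from both pH 7.5 and pH 9.0, so a near-neutral start is no remedy.

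The fourfold gain applies to the Rd KW20 background at 18 hours, and pH 9.0 is a working target rather than an exact optimum. Check before switching with clinical isolates, other or more strongly buffered media, or a different inoculum, atmosphere or harvest time. On three separate days, start cultures at pH 7.5 and 9.0 with equal inocula, and measure viable counts and pH in early stationary phase and at harvest. Adopt pH 9.0 if its harvest counts are consistently higher.

Near-neutral broth remains the right choice when that comparison shows no gain or an alkaline start disturbs your downstream assay. In that case, harvest earlier if counts fall overnight. Otherwise, for an 18-hour harvest of Rd KW20 in supplemented brain-heart infusion without added ornithine, start at pH 9.0 by default.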